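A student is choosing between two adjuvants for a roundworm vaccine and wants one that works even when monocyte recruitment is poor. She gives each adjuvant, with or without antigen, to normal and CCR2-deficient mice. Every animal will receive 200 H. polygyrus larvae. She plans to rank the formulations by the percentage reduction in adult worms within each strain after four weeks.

**Which counts might she never obtain?**
Those from deficient mice given no antigen. They can die with intestinal bleeding during larval emergence, on days 7–9, while effectively vaccinated ones survive and clear infection.

**How should she prepare?**
Because death rates are uncertain, she should pilot the challenge under humane endpoints, record survival and, if necessary, sample matched groups on days 5–6 for larval establishment.

**How can she still judge the formulations?**
She should compare vaccinated mice between strains for each adjuvant, calculating protection as 1 − (vaccinated mean / normal-strain control mean) and declaring that denominator.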